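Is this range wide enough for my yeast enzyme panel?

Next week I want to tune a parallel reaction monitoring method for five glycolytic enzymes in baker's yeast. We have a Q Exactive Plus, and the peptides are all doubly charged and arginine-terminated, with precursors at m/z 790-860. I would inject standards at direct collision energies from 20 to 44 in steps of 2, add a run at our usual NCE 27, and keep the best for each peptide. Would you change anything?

That range is fine. Beginning at 20 causes trouble on this instrument when doubly charged, arginine-terminated peptides are only 7-9 residues long, around m/z 415-460. Those usually peak at 10-12, about half what NCE 27 converts to, and need a search upward from 10.

Your precursors are at m/z 790-860. Doubly charged peptides that large generally want a direct energy of 25 or more, so your series starts below the expected optima and leaves plenty of room above. Run it as planned, keeping NCE 27 wherever nothing does better.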